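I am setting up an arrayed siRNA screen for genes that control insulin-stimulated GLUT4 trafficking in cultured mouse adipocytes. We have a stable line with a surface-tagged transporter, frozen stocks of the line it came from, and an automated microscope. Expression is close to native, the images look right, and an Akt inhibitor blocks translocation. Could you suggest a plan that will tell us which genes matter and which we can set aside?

The usual approach is to accept those checks, run the library and discard whatever leaves the tag unchanged. Its flaw is that none of the checks tests sensitivity to gene depletion. A reporter can pass them all and still miss most of a knockdown's effect on native GLUT4.

Screen endogenous GLUT4 in parental cells if you can. Otherwise, run this pilot first.

1. Differentiate both lines and transfect them in parallel with non-targeting siRNA and siRNAs against about ten regulators, including Rab10, Stx16, Trarg1, Stx6 and Vps45. Verify similar depletion. Do not depend on Akt1/2, whose knockdown can be silent, or Tbc1d4, whose knockdown can lower stimulated surface GLUT4.
2. Give 0, 0.5–1 or 100 nM insulin for 20 minutes in bicarbonate-buffered medium. HEPES alone reduces sensitivity and reproducibility.
3. Label parental cells with the conformation-sensitive antibody LM048 while they are live, cold and without glucose, and fix afterwards. Look for roughly fivefold stimulation and reduced staining after GLUT4 knockdown.
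4. Label the tag in reporter cells and surface transferrin receptor (TfR) in both lines. Also measure total GLUT4, because a surface/total ratio can hide protein loss.
5. For every line, cargo and dose, divide knockdown signal by non-targeting signal. Across knockdowns, fit reporter-line response = intercept + slope × parental response.
6. Proceed if the GLUT4 slope approaches one and scatter matches replicate noise. If GLUT4 is flat while TfR is near one, the reporter is the likely problem, and rescaling will not rescue it. If both are flat, troubleshoot transfection and noise.

Before setting aside any important gene, retest it on endogenous GLUT4 in parental cells. If no antibody works, use plasma membrane fractionation supported by glucose uptake.

Direct evidence for this failure is limited to one construct in one cell model, so let the pilot decide for your line.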